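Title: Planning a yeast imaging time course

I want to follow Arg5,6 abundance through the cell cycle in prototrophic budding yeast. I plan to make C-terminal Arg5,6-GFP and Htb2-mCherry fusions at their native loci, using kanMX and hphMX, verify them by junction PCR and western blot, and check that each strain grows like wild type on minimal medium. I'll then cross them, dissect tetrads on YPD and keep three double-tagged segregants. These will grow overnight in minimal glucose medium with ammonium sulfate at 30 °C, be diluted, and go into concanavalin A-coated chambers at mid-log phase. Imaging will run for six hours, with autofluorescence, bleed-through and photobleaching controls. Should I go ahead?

A tag on an arginine biosynthetic enzyme could impair its function without any sign on YPD. Your growth comparison on minimal medium tests this directly, because the cells must make their own arginine there. That medium also avoids repression by added arginine, and tagging the C terminus leaves the N-terminal mitochondrial targeting sequence free.

Ammonium sulfate weakens G418 selection and can compromise hygromycin selection, but your tags are integrated and need no drugs during growth or imaging. Diploids and segregants can be identified on YPD with both antibiotics, so prototrophy is no obstacle. The loci are unlinked, so roughly a quarter of spores should carry both tags.

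The protein's processing affects what the signal means. Arg5,6 is made as one precursor and cleaved in mitochondria into the N-terminal kinase, Arg6, and the C-terminal reductase, Arg5. GFP should stay with Arg5, so a western band at roughly 65 kDa, rather than the roughly 120 kDa of the full fusion, would be expected. Both enzymes come from the same translation event, making this a reasonable reporter of the gene's protein output, although it will not show separate turnover of Arg6.

GFP maturation will delay and smooth rapid changes, but that is an ordinary limit of a fluorescent fusion. Six hours should cover roughly three cycles, Htb2-mCherry supplies cell cycle landmarks, and your optical controls address the main risks of measuring a mitochondrial signal beside a bright nucleus.

I would go ahead as planned. I am fairly confident in the design, because the most damaging risk, a fusion that cripples arginine synthesis, is one your existing checks should reveal before you make the cross.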